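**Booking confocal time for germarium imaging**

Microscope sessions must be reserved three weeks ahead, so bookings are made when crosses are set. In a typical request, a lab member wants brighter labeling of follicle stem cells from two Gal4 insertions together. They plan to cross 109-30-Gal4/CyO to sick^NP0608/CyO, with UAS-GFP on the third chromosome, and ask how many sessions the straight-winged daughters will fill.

Budgeting for one third straight-winged adults would reserve sessions for flies that essentially never appear.

1. Record 109-30-Gal4 as a *sickie* (*sick*) mutant chromosome, because it is inserted in that gene and fails to complement the lethal sick^NP0608.
2. Reserve nothing for this cross. The expected yield is about zero, even with extra vials.
3. Cross each driver separately to UAS-GFP and book for those daughters, because they keep one working *sick* copy.
4. Score a trial vial if rare survivors interest you, since the limited evidence does not exclude them.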